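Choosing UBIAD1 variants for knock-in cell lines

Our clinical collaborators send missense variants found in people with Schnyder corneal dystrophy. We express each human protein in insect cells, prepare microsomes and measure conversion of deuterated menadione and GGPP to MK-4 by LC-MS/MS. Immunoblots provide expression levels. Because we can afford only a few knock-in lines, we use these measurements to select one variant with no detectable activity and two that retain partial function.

1. Begin without added divalent metal. The family's customary magnesium supplement lowers microsomal MK-4 formation and could push a partly active variant below detection.
2. Combine 5 µg protein and 100 nM of each substrate in 1 mL of 100 mM Tris-HCl, pH 8.5, with 1 mM DTT, which activity requires. Incubate for three hours at 37 °C before stopping with ethanol, adding internal standard and extracting into hexane.
3. Test wild type and shortlisted variants at 0, 0.1, 1, 10 and 30 mM MgCl₂, and confirm the best pH. This matters because laboratories and preparations do not all agree. Record suppression as 1 − (rate with supplement / rate without).
4. Titrate GPP or FPP independently if you use them for confirmation. Magnesium stimulates those reactions up to 30 mM, so a buffer optimized with either can work against GGPP.
5. Call a variant inactive only if it is expressed yet indistinguishable from mock-infected membranes throughout the titration.
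6. Select partial-function variants from expression-corrected rates in a shared buffer, recording its magnesium so others can reproduce the choice.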